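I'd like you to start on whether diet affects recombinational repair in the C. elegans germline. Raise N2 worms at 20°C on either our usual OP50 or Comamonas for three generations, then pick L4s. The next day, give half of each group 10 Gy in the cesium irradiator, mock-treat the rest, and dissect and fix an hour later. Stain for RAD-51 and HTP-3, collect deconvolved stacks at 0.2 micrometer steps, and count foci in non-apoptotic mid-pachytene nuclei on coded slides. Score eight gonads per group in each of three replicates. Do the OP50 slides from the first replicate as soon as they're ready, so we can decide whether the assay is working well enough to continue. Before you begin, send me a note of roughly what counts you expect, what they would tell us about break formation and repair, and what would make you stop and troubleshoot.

I expect roughly three to six RAD-51 foci per mid-pachytene nucleus in mock-treated OP50 worms, and perhaps ten to twenty-five an hour after 10 Gy. The second range is less certain because it depends on staining and on how we separate neighbouring foci. I have no firm prediction for Comamonas.

N2 makes its own SPO-11 breaks, but each diet has a mock group, so I can estimate the radiation-induced increase separately. Faster development on Comamonas also worries me little, since picking L4s largely realigns the ages, and position and HTP-3 morphology let me compare equivalent nuclei.

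Interpretation is harder. A single early count works well for detecting a failure to load RAD-51, where foci all but vanish. Our worms should all be competent at repair, and diet may modestly alter both loading and removal. A higher mock count could mean more programmed breaks or longer-lived intermediates. Irradiation should add similar damage on both diets, but foci are probably still accumulating at one hour, so a larger increase could mean either quicker loading or slower clearance. We would risk calling the better-repairing diet the worse one. Separating those readings requires seeing the extra foci decline.

On the first OP50 slides, I would stop if HTP-3 tracks were patchy, if mock gonads lacked the normal rise and fall of RAD-51 through pachytene, if irradiation failed to roughly double the count, or if foci merged beyond counting. Passing would show that we can detect induced breaks, though it would say nothing yet about repair.

I will follow the protocol, keeping some irradiated and mock worms from each group to fix at six hours too. I will score those about five rows further along to approximate nuclear movement, and compare the loss of excess foci between diets across the three replicates. The one-hour result alone I will report as RAD-51 accumulation.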